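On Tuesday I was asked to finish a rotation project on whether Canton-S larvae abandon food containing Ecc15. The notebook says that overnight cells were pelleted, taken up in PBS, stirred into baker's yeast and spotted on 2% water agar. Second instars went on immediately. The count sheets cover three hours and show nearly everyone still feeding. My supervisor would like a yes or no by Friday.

I should spot the mixture on LB agar and give it half an hour at room temperature before the larvae go on. The plate is part of the stimulus. These stationary-phase cells seem to need fresh nutrients before they make anything aversive, and although yeast looks rich, it does not suffice. On water agar I would expect even responsive larvae to keep feeding.

I'll split one batch between LB and water agar, include clean yeast on LB, and count departures in darkness over 2.5 hours. Until then, I cannot call these larvae indifferent.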